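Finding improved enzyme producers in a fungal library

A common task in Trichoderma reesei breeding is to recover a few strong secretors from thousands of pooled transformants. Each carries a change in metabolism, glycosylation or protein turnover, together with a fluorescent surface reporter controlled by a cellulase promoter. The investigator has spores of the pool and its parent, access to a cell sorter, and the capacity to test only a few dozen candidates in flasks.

Induce the culture until secretion is heavy before sorting it. Germlings induced for about 13 hours are convenient and suit transcription-factor libraries, but changes to supply or processing may be invisible so early. Older mycelium becomes sortable as protoplasts, which keep adequate reporter fluorescence despite losing their walls.

1. Culture pool and parent separately in minimal medium with 2% glucose (24 hours, 28 °C).
2. Move one-tenth volume to minimal medium with 2% microcrystalline cellulose (72 hours, 160 rpm).
3. Digest the hyphae at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase under osmotic protection, then filter.
4. At low pressure, sort cells brighter than the parent singly into minimal medium with 2% glucose and 1 M sorbitol. About a third will survive.
5. Regenerate for 96 hours at 28 °C, then sporulate on potato dextrose agar.

The evidence is limited, and the inducer or cell form may contribute as well as timing. Treat 72 hours as provisional, and confirm secretion by flask assay, since fluorescence could come from protein inside the cell.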